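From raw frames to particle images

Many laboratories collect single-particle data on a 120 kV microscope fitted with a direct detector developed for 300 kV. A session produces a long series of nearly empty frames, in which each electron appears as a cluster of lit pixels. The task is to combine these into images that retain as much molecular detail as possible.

The voltage mismatch is what catches a specialist's eye. Below the design voltage, more clusters develop weak tails, probably through backscattering, which pull their centroids off target. For clusters of five or more pixels, the brightest pixel is therefore the better marker. Better again, distribute the electron uniformly, adding 1/N to each of the N pixels, which softens noise from uncertain positions. Smaller clusters should keep their sub-pixel centroids. Evidence is limited to one detector model, so verify the cutoff and ranking through half-map correlations with unchanged alignments.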